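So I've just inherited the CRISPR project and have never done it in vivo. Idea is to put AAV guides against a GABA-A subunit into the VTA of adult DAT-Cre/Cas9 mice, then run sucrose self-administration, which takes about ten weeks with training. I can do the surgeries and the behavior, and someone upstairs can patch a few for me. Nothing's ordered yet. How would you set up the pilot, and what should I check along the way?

I'd run a small editing and survival pilot before training anyone. Confirm whether your Cas9 is Cre-dependent, and check that the subunit is expressed in dopamine neurons, since others may compensate. Order two independent guides against early shared coding exons, plus a Rosa26-targeting control, each in an AAV with a Cre-dependent fluorophore.

Inject 300 to 500 nl per side at a few times 10^12 vg/ml and 100 nl/min, starting around AP -3.2, ML ±0.5 and DV -4.4 mm. Use about four mice per guide per time point, with extras for patching.

At four to six weeks, check coverage against TH and have your colleague compare miniature IPSCs in about ten labeled cells per group, across three mice. Confirm editing by amplicon sequencing of sorted nuclei, because bulk tissue dilutes the signal and qPCR can miss frameshifts.

Keep a second set until your real endpoint, about fifteen weeks after injection. Count TH neurons and reporter-positive cells, and stain for gliosis, because prolonged disinhibition could kill cells and mimic a motivational effect. Track weight, locomotion and free sucrose intake too.

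If currents fall and cells survive, proceed with roughly twelve mice per group. If editing is weak, combine guides. If cells disappear late, train first, then inject and test within the healthy window.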